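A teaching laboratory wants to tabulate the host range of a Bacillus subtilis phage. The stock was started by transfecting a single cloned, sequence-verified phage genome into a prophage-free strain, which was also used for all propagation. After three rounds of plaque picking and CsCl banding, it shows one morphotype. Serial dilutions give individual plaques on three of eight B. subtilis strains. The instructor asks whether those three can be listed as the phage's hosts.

This stock descends from one cloned, verified genome. A stock's host list combines the hosts of all its members, and its members come from the starting material or the propagation strain. An environmental sample can supply two look-alike phages that persist together through picking and banding, which is why such isolates need de novo assembly before being called one phage. Here the starting material supplied one genome and the strain supplied none, so the stock's range equals that phage's range. Plaques at dilution establish productive infection. List the three strains as its hosts.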